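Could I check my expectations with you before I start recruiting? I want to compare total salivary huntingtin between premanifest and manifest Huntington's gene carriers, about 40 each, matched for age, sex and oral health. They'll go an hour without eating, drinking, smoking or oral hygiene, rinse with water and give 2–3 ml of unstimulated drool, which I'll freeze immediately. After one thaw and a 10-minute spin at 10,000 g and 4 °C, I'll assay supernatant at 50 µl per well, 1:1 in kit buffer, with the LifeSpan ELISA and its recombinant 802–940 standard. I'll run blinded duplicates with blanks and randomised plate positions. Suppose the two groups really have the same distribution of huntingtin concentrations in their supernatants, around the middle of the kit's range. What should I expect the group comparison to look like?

Following the huntingtin from mouth to plate, some arrives free in the fluid and some inside shed cells. Freezing whole saliva releases part of the cellular pool, and the spin removes whatever remains with debris, mucin clumps or large aggregates. Those steps determine what reaches the supernatant, but you have supposed that the groups are equal at that point, so only later steps could separate them.

In the well, mucins or other salivary components could alter antibody binding, making native huntingtin read high or low against a short recombinant standard. The 1:1 dilution reduces this without necessarily removing it. However, a bias shared by both groups moves them together. To create a difference, recovery would have to vary systematically with disease stage. As a rough guide, if the between-person standard deviation is 50% of the mean, your groups would need to differ by a little over 20% to reach significance. With matched oral health, identical collection and washes before signal development, nothing here points to differential interference that large.

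Huntingtin can also be cleaved, and the kit will see only molecules retaining the necessary epitopes within residues 802–940. That limits how literally you can take the absolute concentration, but immediate freezing and one thaw give little reason for unequal losses. Mid-range readings also keep you clear of the assay's floor and ceiling.

You should expect broadly overlapping distributions, a group ratio near one and most likely no significant difference, with the usual 5% chance of a false positive.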